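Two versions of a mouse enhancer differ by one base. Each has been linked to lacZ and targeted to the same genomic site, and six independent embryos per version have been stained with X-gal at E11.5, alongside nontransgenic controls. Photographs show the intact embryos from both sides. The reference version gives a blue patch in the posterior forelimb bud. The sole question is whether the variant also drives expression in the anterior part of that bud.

Score the anterior forelimb bud directly in the intact embryos. The justification follows from how a colour becomes a data point.

An active enhancer makes cells produce β-galactosidase, which converts X-gal into a blue deposit close to where the enzyme sits. For that deposit to be recorded properly, the observer must both see it against the tissue and assign it to the right structure. For a stained domain, therefore:

P(correct call) = P(seen) × P(correctly assigned, given seen).

Whole-mount scoring is adequate when both factors are high. In the E11.5 liver, both may fall. Blood colours the organ, which could reduce the first, and the heart lies immediately above, which could reduce the second. This explanation is likely but untested. Since neither failure need make an embryo look ambiguous, declaring the liver inactive calls for sections, especially with heart-positive or liver-accessible enhancers. Those sections need xylene-free embedding, because xylene can dissolve the deposit.

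Here, however, the question concerns only the forelimb bud. It is pale, projects from the flank and can be viewed from several sides. Neither source of loss applies, so there is no reason to add routine sectioning, and the ordinary procedure follows.

First, confirm that the embryos are of comparable stage and were stained alike. Second, code the photographs to hide which version each embryo carries. Third, mark anterior and posterior staining separately, using the nontransgenic embryos to judge background and excluding damaged buds. Fourth, count embryos as the replicates, since left and right buds are not independent. Fifth, accept a domain if at least two independent embryos show it, as is conventional for targeted integration. Random integration would require three.

Finally, report anterior-positive over scorable embryos for each version, and state that scoring was by whole mount. Reproducible anterior stain with the variant, and none with the reference, supports a gained limb domain. Keep the conclusion to the limb.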